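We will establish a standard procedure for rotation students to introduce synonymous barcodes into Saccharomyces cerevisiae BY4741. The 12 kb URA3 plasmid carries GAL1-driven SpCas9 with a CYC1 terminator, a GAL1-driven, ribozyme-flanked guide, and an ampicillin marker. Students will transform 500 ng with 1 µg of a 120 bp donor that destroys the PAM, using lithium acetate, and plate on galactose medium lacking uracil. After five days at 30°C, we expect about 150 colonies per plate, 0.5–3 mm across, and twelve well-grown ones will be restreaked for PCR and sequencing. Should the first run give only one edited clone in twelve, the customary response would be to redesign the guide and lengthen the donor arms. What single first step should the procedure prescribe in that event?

A weak guide would give mostly unedited colonies, but one edited clone would not establish that the guide is weak. Short homology is a poorer explanation, since a 120 bp donor leaves arms that are normally ample in yeast, assuming a short barcode near the cut. Recutting should be prevented by the destroyed PAM, and synonymous changes are unlikely to impose a large growth cost.

The choice of colonies needs more attention. Picking well-grown transformants makes sense when the plate selects only for a plasmid and size is unrelated to the outcome. Here galactose induces cutting while the colonies are being founded. Cells with a working nuclease can arrest until the break is repaired, and may lose many of their early descendants, whereas cells that never cut grow without that delay. The plasmid also offers a route to escape, because it carries two GAL1 promoters. If these are in the same orientation, recombination between them could delete Cas9 or the guide while retaining URA3.

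The expected sixfold range in diameter is compatible with such a mixture. Choosing twelve well-grown colonies could therefore enrich for escapers, even on a plate where editing worked well. This is an inferred risk, since small colonies can also be petites or simply slow starters, but testing it takes only a few days and uses material already in hand. Redesigning first would carry any picking bias into the next attempt.

The procedure should prescribe returning to the same plate and restreaking twelve small colonies, about 0.5 to 1 mm across, for the same PCR and sequencing. A clearly higher edited fraction would mean changing the picking rule, while a similarly low one would justify examining the reagents. Confidence is high that this is the right first step, and moderate that it will solve the problem.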